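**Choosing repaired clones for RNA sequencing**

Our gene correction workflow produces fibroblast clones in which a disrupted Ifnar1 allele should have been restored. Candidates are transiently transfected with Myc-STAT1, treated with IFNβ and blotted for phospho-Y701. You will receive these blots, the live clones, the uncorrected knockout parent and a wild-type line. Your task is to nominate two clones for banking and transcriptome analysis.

Picking the darkest bands could send unrepaired clones for sequencing, because overexpressed STAT1 can be phosphorylated without IFNAR1.

1. Retest all lines untransfected, with and without IFNβ, because endogenous STAT1 reports receptor function more reliably.
2. Include untreated wells and the knockout parent in any Myc assay. This background is poorly characterized and varies inexplicably between labs, so never presume those lanes are empty.
3. Normalize phospho-Y701 to total STAT1 and nominate clones whose treated-to-untreated ratio approaches wild type, since a value near one demonstrates no response.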